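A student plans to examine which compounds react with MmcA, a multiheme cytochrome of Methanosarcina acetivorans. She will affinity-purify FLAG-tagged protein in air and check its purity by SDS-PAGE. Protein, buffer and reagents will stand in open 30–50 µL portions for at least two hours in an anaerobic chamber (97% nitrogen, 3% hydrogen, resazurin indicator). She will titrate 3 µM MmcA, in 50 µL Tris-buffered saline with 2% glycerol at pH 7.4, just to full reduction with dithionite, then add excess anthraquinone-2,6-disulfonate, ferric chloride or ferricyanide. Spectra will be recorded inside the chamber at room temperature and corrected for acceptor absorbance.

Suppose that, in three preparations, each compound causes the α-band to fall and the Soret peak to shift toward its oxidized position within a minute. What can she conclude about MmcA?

Loss of the α-band together with the Soret shift reports conversion of ferrous to ferric heme, so the question is what took the electrons. Residual oxygen could do so, but 3 µM MmcA carries roughly 20 µM heme, requiring about 5 µM oxygen for full oxidation. Two hours of open equilibration should remove most oxygen from such small portions, dithionite consumes what remains in the protein sample, and a small acceptor addition should bring in too little to matter. A matched buffer addition would confirm this. Titrating just to reduction also leaves little dithionite to compete.

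Ferric chloride hydrolyses at pH 7.4, so its reactive form is probably a mixture of hydroxo species and colloidal oxyhydroxide. That affects the description of the acceptor, which is still Fe(III). Acceptor absorbance is corrected for and is unlikely to mimic both heme changes.

She can conclude that reduced MmcA donates electrons to anthraquinone-2,6-disulfonate, Fe(III) and ferricyanide in vitro, reacting within a minute under these conditions. This is consistent with a role in extracellular electron transfer, although it does not establish catalytic turnover, relative rates or which acceptors the living cell uses.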